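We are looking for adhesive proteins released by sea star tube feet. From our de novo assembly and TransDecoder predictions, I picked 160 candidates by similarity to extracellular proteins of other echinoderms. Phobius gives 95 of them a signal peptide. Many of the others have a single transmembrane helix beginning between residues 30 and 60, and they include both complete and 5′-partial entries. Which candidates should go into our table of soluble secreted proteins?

A lone helix just inside the N-terminus, in a relative of an extracellular protein, may be a displaced signal peptide. TransDecoder can pick an overly early start or translate from the transcript's edge, and Phobius then misreads the hydrophobic core as spanning the membrane. Neither the complete label nor the partial label settles where the protein really begins, so stopping at 95 could lose good candidates.

For each of those helices, walk upstream to the first methionine you meet and remove all residues before it. If there is none, leave the candidate unresolved. Resubmit the shortened proteins to Phobius and adopt only the starts that yield a signal peptide. Pool these with your 95, and exclude proteins that still carry helices last.

Mark the edited entries in your table, since this correction has no established error rate and can make real anchors look cleavable. Your echinoderm alignments offer a check: the homologs should begin near the new start, and the deleted stretch should be unconserved. Confirm cleavage with SignalP as well.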